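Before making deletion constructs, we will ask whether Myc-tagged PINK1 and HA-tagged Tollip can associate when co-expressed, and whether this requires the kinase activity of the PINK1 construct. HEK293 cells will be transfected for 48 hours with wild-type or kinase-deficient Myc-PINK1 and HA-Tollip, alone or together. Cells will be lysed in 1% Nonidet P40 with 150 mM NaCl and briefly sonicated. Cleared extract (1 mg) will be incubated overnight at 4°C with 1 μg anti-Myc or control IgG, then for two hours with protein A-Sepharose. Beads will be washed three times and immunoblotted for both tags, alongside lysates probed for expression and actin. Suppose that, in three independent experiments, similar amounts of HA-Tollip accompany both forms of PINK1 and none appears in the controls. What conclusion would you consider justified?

The obvious reading is that Myc-PINK1 and HA-Tollip associate when co-expressed and that the construct's kinase activity is unnecessary. Tollip is recovered with both forms of PINK1 in three independent experiments. Its absence from the control IgG and Tollip-only precipitates argues against sticking to the beads or recognition by anti-Myc, and the lysate blots allow recovery to be judged against expression.

The main thing that might undo this reading is overexpression. Transfection can raise concentrations enough to populate a weak complex that would be scarce at natural levels, particularly for PINK1, which healthy cells normally keep at low abundance. That would matter if the claim were that the endogenous proteins associate in a physiological setting. Here, however, the question is whether these tagged proteins can associate when co-expressed, and the deletion constructs will be tested in that same system. High expression is part of the stated conditions, and it applies to both the wild-type and kinase-deficient forms. Similar recovery with the deficient form is just what is expected if catalysis by the construct is dispensable.

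The straightforward conclusion therefore holds. HA-Tollip specifically co-immunoprecipitates with Myc-PINK1 from co-transfected HEK293 cells, indicating that they can occupy a common complex, and this association does not require the kinase activity of the PINK1 construct. That is a sound basis for proceeding to deletion mapping.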